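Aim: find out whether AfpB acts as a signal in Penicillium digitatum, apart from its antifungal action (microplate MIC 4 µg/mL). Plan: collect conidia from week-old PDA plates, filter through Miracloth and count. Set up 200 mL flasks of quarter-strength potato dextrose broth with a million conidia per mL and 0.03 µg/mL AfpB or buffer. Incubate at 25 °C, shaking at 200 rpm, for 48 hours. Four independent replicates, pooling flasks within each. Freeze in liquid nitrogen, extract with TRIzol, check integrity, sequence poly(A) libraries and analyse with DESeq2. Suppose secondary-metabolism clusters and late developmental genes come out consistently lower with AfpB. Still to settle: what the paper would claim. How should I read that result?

Let's start with where the protein ends up. The dose is roughly 130 times below the MIC, which sounds safely inactive. But AfpB is small and cationic, and it binds fungal surfaces, so it can concentrate on the conidia. As a rough estimate, we are supplying a few million molecules per conidium. That need not kill anything, but it could slow germination or early growth. The microplate MIC marks where visible growth stops under different conditions, and cannot exclude a modest delay in shaken flasks.

Some protein could stick to the glass or be degraded, but that would mostly weaken the response, and we are supposing a consistent one. Poly(A) selection should retain these transcripts, and extraction losses are unlikely to single them out in one arm. Pooling is harmless because the four replicates remain independent.

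Now consider what we harvest. By 48 hours, a heavy inoculum in quarter-strength broth may well be running out of nutrients, which is when secondary metabolism and late development tend to switch on. A culture only a few hours behind would show lower expression of exactly these genes. Extraction and library normalisation then discard any information about how much fungus grew. A reproducible delay would give us convincing DESeq2 results, and nothing in the plan separates that from signalling.

I would read the result as showing that a sub-MIC dose alters the 48-hour transcriptome, with a substantial risk that mild growth inhibition explains it. I am confident the design leaves this open, though unsure which explanation is true. Before claiming signalling, we should run one time course in the same flask conditions, measuring germination, dry weight, residual glucose and a few of the affected transcripts. If the differences vanish at matched growth stage, delay is the likely cause. If they persist with overlapping growth curves, a signalling role becomes a defensible proposal.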